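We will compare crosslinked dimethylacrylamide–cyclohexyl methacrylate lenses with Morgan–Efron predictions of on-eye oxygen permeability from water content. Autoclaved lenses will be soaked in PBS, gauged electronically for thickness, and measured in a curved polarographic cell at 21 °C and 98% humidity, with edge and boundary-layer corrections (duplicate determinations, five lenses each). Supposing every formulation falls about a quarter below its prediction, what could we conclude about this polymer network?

In a conventional hydrogel, oxygen travels mainly through the water, which is why the Morgan–Efron relation can predict permeability from water content alone. The polarographic cell measures that transport as the current produced when oxygen reaches the cathode. Edge and boundary-layer corrections remove two of its main biases, and replication reduces scatter, but neither ensures that our values are on the same scale as the prediction.

Here they will not be, because the relation describes lenses at about 35 °C and we will measure at 21 °C. Cooling slows diffusion more than it raises oxygen solubility, lowering permeability by roughly 2% per degree. Across 14 degrees, an ordinary hydrogel should therefore read roughly 20–30% low. This would affect every formulation in much the same proportion, matching both the size and the uniformity of the supposed shortfall. Any calibration error would add another shared offset.

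We could therefore not conclude that this network transports oxygen less well than its water content implies. The result would be compatible with entirely conventional behaviour.

We will instead run the cell at 35 °C and determine water content at that temperature too, since these gels may lose water on warming. A reference hydrogel of known permeability, such as etafilcon A, will be measured alongside. Only a shortfall that persists while the reference reads correctly will be attributed to the polymer.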